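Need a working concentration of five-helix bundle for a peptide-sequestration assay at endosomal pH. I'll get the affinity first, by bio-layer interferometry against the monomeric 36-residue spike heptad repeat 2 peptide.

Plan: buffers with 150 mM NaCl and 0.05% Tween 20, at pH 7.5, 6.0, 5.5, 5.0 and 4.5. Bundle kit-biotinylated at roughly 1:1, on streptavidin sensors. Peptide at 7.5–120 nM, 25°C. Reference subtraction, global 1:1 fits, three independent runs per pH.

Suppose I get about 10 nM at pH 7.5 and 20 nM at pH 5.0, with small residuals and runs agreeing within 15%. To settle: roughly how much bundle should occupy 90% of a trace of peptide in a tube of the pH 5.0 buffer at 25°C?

With peptide present only as a trace, free bundle is almost equal to total bundle, and the occupied fraction is B/(B + Kd). Reaching 90% requires nine times the dissociation constant. The relevant value is 20 nM, provided that the sensor measurement carries over to the tube.

Biotinylation or tethering could alter the binding groove. However, roughly one biotin distributed among many lysines should leave most grooves untouched, and fully blocked molecules lower the signal without shifting the affinity. A substantial weakened population would tend to spoil the 1:1 fits. The monomeric peptide cannot gain avidity by bridging neighbouring bundles. A twofold error would move occupancy only to about 82% or 95%, and nothing here suggests a larger one.

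Acidic buffer could encourage peptide to stick to streptavidin, while Tween could associate with the hydrophobic binding faces. Reference subtraction and clean fits argue against appreciable sticking, and any effect of detergent, salt or pH on the interaction is already included, because the tube contains the same buffer at the same temperature.

Loss of bundle to the tube wall is also possible, but 0.05% Tween should keep it small. Even a 20% loss would leave occupancy near 88%.

The working concentration is therefore 9 × 20 nM, or about 180 nM bundle, and 200 nM is a convenient choice giving about 91% occupancy. This assumes equilibration and peptide at a few nanomolar or less. For larger amounts, add 0.9 times the peptide concentration.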